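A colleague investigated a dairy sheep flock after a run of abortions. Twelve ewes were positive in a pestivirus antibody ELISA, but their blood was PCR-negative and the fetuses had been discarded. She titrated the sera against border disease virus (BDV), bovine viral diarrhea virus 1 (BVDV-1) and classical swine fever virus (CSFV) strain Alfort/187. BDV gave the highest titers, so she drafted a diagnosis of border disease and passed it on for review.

Neutralization can differ more between two CSFV genotypes than between pestivirus species. Sheep infected with a CSFV-related ovine pestivirus can neutralize genotype 2 strongly, yet neutralize genotype 1 less well than BDV. Alfort/187 is genotype 1, so her result fits either infection.

She should repeat the panel with two genotype 2 strains, such as Diepholz and Catalonia01, beside Alfort/187. It also needs BVDV-1, BVDV-2, two BDV strains including a local one, and ideally the ovine virus. After parallel titration to endpoint, she should keep each serum's highest titer per species and divide the leader by the runner-up, requiring at least fourfold and agreement among ewes.

Probable BDV is defensible only if BDV also outranks genotype 2. If genotype 2 exceeds BDV and BVDV fourfold or more, she should suspect the CSFV-related virus and ask the veterinary authority to exclude CSFV itself. Evidence for this pattern is thin and its specificity is unmeasured, so she should seek RNA for sequencing in any further abortions.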